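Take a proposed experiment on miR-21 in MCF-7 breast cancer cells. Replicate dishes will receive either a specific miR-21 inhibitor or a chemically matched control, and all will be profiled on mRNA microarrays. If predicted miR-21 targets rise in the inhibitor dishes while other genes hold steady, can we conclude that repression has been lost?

Each gene here is compared with itself under a matched control. To see why that matters, write its log signal as

y = b − r + e,

where b is its signal without miR-21 repression, including probe response, r is that repression, and e is noise.

Comparing targets with different genes in one profile leaves both b and r in the difference, so high signals need not mean little repression. That is the design in which, for mouse tissue arrays, microRNAs with raised targets are not detectably scarcer than those with unshifted targets.

Subtracting control from inhibitor for the same gene instead gives

Δy = r(control) − r(inhibitor) + Δe.

The baseline b cancels, whatever sets it. A positive shift across the targets therefore reflects repression removed by the inhibitor.

Calculate each expressed gene's mean log fold change, and compare targets with non-targets using a one-sided Wilcoxon rank sum test, as usual. If the targets shift upward, report loss of miR-21 repression.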